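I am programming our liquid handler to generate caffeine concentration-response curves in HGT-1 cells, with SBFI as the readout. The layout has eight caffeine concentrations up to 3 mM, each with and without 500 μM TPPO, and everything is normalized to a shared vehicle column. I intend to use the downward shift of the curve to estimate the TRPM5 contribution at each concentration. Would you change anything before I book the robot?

Yes, compare curves from silenced and control cells instead. Your TPPO curve will probably move upward. That dose produces about as much SBFI signal as your top caffeine concentration, and the two together give roughly twice as much, although TRPM5 silencing eliminates most of the caffeine response. A shared vehicle column would hide the cause. Nicotine is a poor substitute because it lowers baseline sodium, while 9-phenanthrol, used against TRPM4, interferes with SBFI's spectrum.

Plate TRPM5 knockdown, TRPM4 knockdown, mock and non-targeting groups, and confirm silencing by qPCR. Give each group its own vehicle wells. Even 3 mM caffeine adds only about 4%, so run six wells per point in at least four independent experiments. At 30 minutes, compute R(caffeine)/R(vehicle) − 1 from the ratios. Wherever the control response clearly exceeds noise, compute inhibition as 1 − response(knockdown)/response(control).

Little is known about lower TPPO doses in this assay, so use spare wells to titrate it without caffeine. Subtraction alone may not uncover inhibition.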